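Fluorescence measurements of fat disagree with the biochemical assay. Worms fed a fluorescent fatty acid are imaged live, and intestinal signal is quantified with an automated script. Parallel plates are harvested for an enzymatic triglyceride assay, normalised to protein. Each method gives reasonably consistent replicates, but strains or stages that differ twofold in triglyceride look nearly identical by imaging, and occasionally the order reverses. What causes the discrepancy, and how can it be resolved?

Most likely, the methods measure different things. Fed dye reports uptake and turnover, which vary with strain and stage, whereas the assay measures accumulated triglyceride. To resolve it, stain fixed worms from the assay plates with Oil Red O.

- If staining matches the biochemistry, live imaging is at fault. Overlay the script's masks on raw images to check for lost droplets or included autofluorescent gut granules. Check each stage separately: with C1-BODIPY-C12, the brightest objects are usually gut granules in late non-dauer larvae but mostly droplets in newly formed daf-2 dauers. If the masks are good, blame uptake and switch to fixed staining.
- If the extra fat lies in hypodermis, germline or eggs, quantify whole animals.
- If staining matches the live imaging, subtract free glycerol in the assay, wash out bacteria, and also normalise per worm, since protein content varies with stage.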